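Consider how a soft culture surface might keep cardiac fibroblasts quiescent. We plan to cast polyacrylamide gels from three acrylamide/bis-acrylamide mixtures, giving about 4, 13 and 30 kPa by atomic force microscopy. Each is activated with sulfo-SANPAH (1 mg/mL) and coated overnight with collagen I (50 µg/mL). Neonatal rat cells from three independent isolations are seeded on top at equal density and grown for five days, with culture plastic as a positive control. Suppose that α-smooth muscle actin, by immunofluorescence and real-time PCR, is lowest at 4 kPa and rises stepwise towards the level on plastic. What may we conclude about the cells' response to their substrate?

Your cells feel the gel through its collagen, so the first thing to follow is the coating. Some collagen couples through sulfo-SANPAH and the rest washes away, and changing the gel recipe also changes pore size and potentially the spacing of anchor points. To explain your result, the softest gel would need to carry so little collagen, or hold it so loosely, that adhesion became limiting. With identical, generous activation and coating, that is unlikely. The pores are generally too small to swallow collagen, and any tethering differences are probably modest beside a sevenfold range in modulus.

Next come the cells, since any that fail to attach or later detach never reach either assay. Selective loss of myofibroblasts from soft gels could mimic quiescence, but it would have to be substantial and graded across the gels. Collagen-coated 4 kPa gels normally support fibroblasts well, so I would not expect this to drive the result. Agreement between transcript and staining also argues against actin merely being harder to see in less-spread cells.

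You may reasonably conclude that these fibroblasts respond to substrate stiffness, with softer gels limiting α-smooth muscle actin expression and stiffer ones favouring the myofibroblast phenotype over five days. The comparison among the three gels carries that conclusion, while plastic, which also differs chemically, serves as the activated reference. Describe the 4 kPa cells as the least activated by this marker, since full quiescence would also involve proliferation and matrix production.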